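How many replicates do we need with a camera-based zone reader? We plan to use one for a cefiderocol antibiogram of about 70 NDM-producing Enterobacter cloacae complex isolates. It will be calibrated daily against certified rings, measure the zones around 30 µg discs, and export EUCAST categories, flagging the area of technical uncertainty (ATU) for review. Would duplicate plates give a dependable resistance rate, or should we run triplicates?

Best answer: Most people would ask whether the camera measures accurately, which your daily calibration covers.

What concerns me is that every replicate would be the same surrogate test on the same materials. Repetition reduces scatter but preserves any shared offset, and when true values sit close to a dividing line, that offset can produce consistent wrong answers well outside the range marked for review.

Cefiderocol discs can overcall resistance in this way in NDM-producing Klebsiella, probably owing to borderline MICs, the make of disc and the agar's iron. I would suspect it in your Enterobacter too, although the size of the error there is uncertain. Three perfectly measured zones could agree and still inflate your rate.

Put the effort into a different test. Have the software hold all results below the ATU as well as within it, and decide them by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Tabulating the two groups separately should show whether small zones mislead on your system. For the antibiogram, add the clearly disc-susceptible isolates to those with MICs ≤2 mg/L, checking your current table, and divide by all tested. Count none as resistant on its zone alone.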